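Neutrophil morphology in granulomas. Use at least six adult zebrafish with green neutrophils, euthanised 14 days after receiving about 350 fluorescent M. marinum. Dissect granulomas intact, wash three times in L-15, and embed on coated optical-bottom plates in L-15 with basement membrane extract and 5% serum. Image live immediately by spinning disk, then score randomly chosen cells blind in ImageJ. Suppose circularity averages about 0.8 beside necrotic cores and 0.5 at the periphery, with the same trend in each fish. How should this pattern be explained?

Your two values describe quite different shapes. For smooth ellipses, circularities of 0.8 and 0.5 correspond roughly to length-to-width ratios of two and four to five, so an artefact would need to be both large and dependent on position.

Could explanting produce that? Neutrophils change shape within minutes, and the outer ones are closest to the dissection, serum and matrix. Live culture imaging grew up around isolated cells, whose shape largely reflects the surface you give them. Your cells, however, remain inside an intact granuloma, with their own neighbours and matrix held together by adherent epithelioid macrophages. Immediate imaging also leaves little time for redistribution or deterioration in culture. Handling may affect some exposed cells, but it is unlikely to create a difference of 0.3 organised around the core in every fish.

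Circularity also comes from flat images and assumes a clear outline that represents the whole cell. A granuloma is thick and scattering, so deep cells can lose fine protrusions, and an elongated cell seen end-on looks round. This could inflate the central value somewhat. To explain the whole pattern, though, blur would have to hide much of each cell body, or most central cells would have to point along the optical axis. Neither is likely for clearly outlined cells in arbitrarily oriented explants, and you can see both by stepping through the focal planes.

I would read this as a real regional difference in neutrophil state. Peripheral cells are elongated and polarised, consistent with migration, while those beside the core are rounded and probably less motile. Confinement, low oxygen, bacterial products and necrotic debris could all favour that arrest, and some cells may be ageing or dying. Shape alone cannot distinguish these causes, so use a short time-lapse with a viability dye if you want to separate living, arrested cells from dying ones.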